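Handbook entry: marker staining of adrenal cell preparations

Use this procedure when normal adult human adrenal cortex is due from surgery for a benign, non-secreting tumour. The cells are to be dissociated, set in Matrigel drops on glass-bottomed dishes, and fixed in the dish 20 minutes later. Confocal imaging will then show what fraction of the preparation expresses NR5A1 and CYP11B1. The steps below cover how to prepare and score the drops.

The cells are fixed where they sit, 20 minutes after embedding. Matrigel is a problem when adult human adrenocortical cells are cultured in it, because they grow adherently and most are lost at passaging, so expansion is done in suspension. The cause may be weak stem cell proliferation or poor recovery of attached cells. Here nothing has to divide and nothing is harvested, so neither can affect the result. The gel simply holds the cells for imaging.

1. Thaw the Matrigel on ice and chill the pipette tips, because the gel sets as it warms.

2. Digest 2–5 mm³ pieces of cortex in 500 µL collagenase I (1,000 U/mL) for 30 minutes at 37°C to release the cells.

3. Quench with 10% FBS and filter at 70 µm, which removes fragments too thick to score.

4. Pellet the cells and mix them into cold Matrigel, avoiding bubbles, which obscure the image.

5. Spread small, shallow drops on the glass so that the cells lie within reach of the objective. Leave them at 37°C for 20 minutes to set.

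6. Fix in the dish with the laboratory's standard fixative for gel-embedded samples, which preserves the cells in position. Rinse gently with PBS.

7. Permeabilise and block, so that antibodies reach the intracellular targets with little background.

8. Apply the NR5A1 and CYP11B1 antibodies, followed by fluorescent secondary antibodies and DAPI. Include the usual secondary-only drop to set the background threshold.

9. Collect confocal stacks from several fields, so that the count represents the whole drop. Divide the number of cells positive for each marker by the total number of nuclei.

Use the Matrigel drops as written, and report the two marker fractions for each preparation.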